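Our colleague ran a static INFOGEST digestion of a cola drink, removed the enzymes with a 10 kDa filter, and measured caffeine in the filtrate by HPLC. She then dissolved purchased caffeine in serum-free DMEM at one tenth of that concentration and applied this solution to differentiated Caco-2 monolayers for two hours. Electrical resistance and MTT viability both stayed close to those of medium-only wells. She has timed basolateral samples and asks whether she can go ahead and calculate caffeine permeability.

She can go ahead. A 10 kDa filter is a concern when the filtered digest itself is placed on cells. At 1:10, such a filtrate can open the barrier while MTT still looks normal, making absorption appear greater than it is. A 3 kDa filter is the better starting point for that work, although laboratories have had mixed results and anyone dosing digests should check resistance on their own monolayers.

Here, the filtrate went only to the HPLC. The cells received purchased caffeine in fresh medium, so no bile, enzyme residue or digested drink reached them. Refiltering the digest would do nothing for these monolayers, and the ordinary analysis applies.

First, she should record the barrier check she has already made. Normalized resistance is 100 × (treated after / treated before) / (control after / control before). Values close to those of the medium-only wells clear the 80% requirement, as does her viability.

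Second, she should convert each basolateral concentration to an amount using the chamber volume, adding back the caffeine removed in earlier samples.

Third, she should plot cumulative amount against time and fit the early linear portion, while the receiving concentration is still low relative to the donor. Caffeine crosses quickly, so later points may flatten.

Fourth, she should calculate apparent permeability as Papp = (dQ/dt) / (A × C0), where dQ/dt is the fitted slope, A is the insert area, and C0 is the starting apical concentration. Using nmol/s, cm² and nmol/cm³ gives a result in cm/s.

Finally, she should compare the caffeine recovered from both chambers with the amount applied, and report the mean and spread across replicate inserts.

Her result describes caffeine in medium at a concentration guided by the digestion. She should label it that way, since the effect of the drink's other ingredients on transport was not tested.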